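A hasty reader, seeing as much integrated HIV reporter in drug-treated T cells as in controls after a week, might declare that the drug doesn't block integration. But if it also silences the virus, treated cells keep their copies while expressing control cells are probably outgrown. Any count taken after growth can be reshaped by unequal costs.

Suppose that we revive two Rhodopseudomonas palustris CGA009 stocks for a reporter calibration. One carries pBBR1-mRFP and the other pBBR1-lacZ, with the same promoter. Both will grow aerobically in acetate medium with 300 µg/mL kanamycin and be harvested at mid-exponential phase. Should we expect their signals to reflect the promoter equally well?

These cultures also grow before we compare them, and they bear different loads. Where a load can be shed without penalty, its carriers become scarce. Plasmid-bearing bacteria correspond to the expressing T cells, so their decline would make the promoter seem weaker.

Expect this in the lacZ culture. Kanamycin holds the red reporter as well as gentamicin does, but keeps lacZ at well under one copy per chromosome, costing about two thirds of the activity. Incomplete killing is the suspected reason. An earlier harvest helps the virologist, but our remedy is better selection.

1. Default to gentamicin at 300 µg/mL, changing the marker in both plasmids.
2. Record how soon it arrests wild type in this medium. Plate without antibiotic and inspect for survivors over ten days.
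3. Extract total DNA from each reporter strain at mid-exponential phase, and quantify the marker and dxs by qPCR.
4. Treat a marker-to-dxs ratio below one as a failure, and repeat the measurement whenever the cargo or origin changes.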